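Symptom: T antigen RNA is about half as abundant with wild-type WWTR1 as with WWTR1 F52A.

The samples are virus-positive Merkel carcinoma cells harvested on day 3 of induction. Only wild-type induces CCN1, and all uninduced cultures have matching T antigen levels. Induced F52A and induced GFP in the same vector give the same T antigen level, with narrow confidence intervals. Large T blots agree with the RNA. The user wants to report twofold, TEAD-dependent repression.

Diagnosis: The customary calculation divides wild-type by the TEAD-binding mutant, and its weakness is that any rise caused by the mutant gets counted as repression. This matters in virus-positive Merkel cells when F52A or YAP1 S94A lifts T antigen above a neutral induced control. Here F52A matches GFP, the estimate is precise, and the protein agrees. The denominator is therefore sound, and the ordinary comparison gives the right answer.

Action: Proceed with the usual analysis.

1. For each biological replicate, calculate ΔCt by subtracting the reference gene Ct from the T antigen Ct.
2. Subtract the mean ΔCt of induced F52A from that of induced wild-type to obtain ΔΔCt.
3. Report relative expression as 2^(−ΔΔCt), with a confidence interval and a two-sided test on the ΔCt values. A difference of one cycle corresponds to twofold repression.
4. Show the existing GFP values in the same figure.

No correction or further cell line is needed. Describe the result as supporting TEAD-dependent repression, without claiming that TEAD acts directly on viral DNA.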